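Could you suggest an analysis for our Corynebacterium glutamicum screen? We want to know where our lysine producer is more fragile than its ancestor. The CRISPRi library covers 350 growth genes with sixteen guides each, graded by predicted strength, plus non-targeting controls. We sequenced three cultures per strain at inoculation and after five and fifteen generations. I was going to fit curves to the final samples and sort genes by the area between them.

Your ranking will find genes that respond gradually, but please pair it with a comparison at zero predicted strength. A gene that the ancestor can barely spare is already fully depleted by most guides. Extra fragility in the producer then appears only among the weakest guides and contributes almost no area.

Start with control-normalized log2 fold changes and strengths scaled from 0 to 1. Fit f(s) = B/(1 + exp(−H(s − M))), estimating plateau B, steepness H and midpoint M. Let M go negative, and don't discard curves for being low and flat.

Next, define D(s) = f_producer(s) − f_ancestor(s), and calculate mean D and D(0) for all 350 genes. Negative values indicate greater fragility. Get 95% intervals by a paired bootstrap that includes culture variation. Your candidates are all genes passing either test, with false discovery adjustment across both.

If a gene's weakest guides have bottomed out in both strains, use your five-generation samples. Before acting on a D(0) hit, check that several weak guides agree and have counts above the detection limit. How much this adds in Corynebacterium is uncertain, so count the extra candidates and retest a few individually.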